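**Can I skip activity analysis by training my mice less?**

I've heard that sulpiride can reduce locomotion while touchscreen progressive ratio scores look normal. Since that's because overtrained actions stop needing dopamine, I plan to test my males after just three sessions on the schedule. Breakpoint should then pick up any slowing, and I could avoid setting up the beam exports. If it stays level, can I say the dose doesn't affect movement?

You still need the beams. The effect is real: in well-trained males, 100 mg/kg intraperitoneally with a 20-minute delay lowers activity by about 30%, without clearly changing breakpoint, collection latency or post-reinforcement pause.

However, resistance of heavily trained actions is only one possible explanation. Another is that beam rates reflect pace, whereas breakpoint is an endpoint that a mildly slowed mouse can still reach. If that is right, your briefly trained animals could also slow down and finish at their usual ratio, and the shortcut would miss it.

Here is how to check in your own mice.

1. Fix the dose and delay, and decide what size of change would matter for each measure. Regimen matters, since at 50 mg/kg and 40 minutes sulpiride lowers breakpoint even in well-trained males.
2. Give every mouse drug and vehicle, with washout between. Counterbalance the order, especially as your animals may still be learning.
3. Record activity during the task itself, using a front beam 6 cm from the screen and a rear beam 3 cm from the magazine. This is the essential step. Divide each count by session minutes.
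4. For every animal, work out 100 × (drug − vehicle) / vehicle separately for front rate, rear rate, breakpoint, collection latency and pause.
5. Plot the mean changes side by side with confidence intervals. Remember that slowing pushes rates down and latencies up.
6. Interpret activity and performance separately. A lower breakpoint shows that the drug is active, but doesn't settle whether movement changed. A level breakpoint counts as spared only if its interval excludes the change you specified.

Set up the exports before you inject. If the rates drop while the task measures hold, report reduced activity with no detected change in performance for that dose, delay and amount of training.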